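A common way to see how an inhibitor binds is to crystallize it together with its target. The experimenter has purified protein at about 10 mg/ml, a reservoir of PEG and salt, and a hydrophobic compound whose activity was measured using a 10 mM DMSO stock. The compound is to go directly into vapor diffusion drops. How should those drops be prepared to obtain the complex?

Most people would first pipette in the existing stock. However, 0.2 µl added to 2 µl leaves 0.9 mM compound in only 9% DMSO. Most solvent power is gone, so precipitation can prevent crystal growth. Since lowering the dose risks occupancy, change the solvent first if heavy precipitate appears.

Dissolve dry compound at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and add the same volume. Surfactant micelles probably hold it after dilution. Evidence is limited, so run DMSO drops alongside.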